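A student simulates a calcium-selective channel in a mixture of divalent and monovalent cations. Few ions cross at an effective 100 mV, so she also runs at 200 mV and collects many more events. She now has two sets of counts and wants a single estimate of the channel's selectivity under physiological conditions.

A crossing ratio depends on voltage, and simulated selectivity can fall more than tenfold between these settings.

**Should she pool the counts?** No. The plentiful high-voltage events would swamp the relevant ones and could make the pore appear unselective.

**What should she do instead?** She should extend the 100 mV runs and report their ratio with a counting interval, comparing other models only at that effective voltage.

**Does every channel share this threshold?** The evidence is too limited to say. She should test divalent block of monovalent flow at each voltage.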